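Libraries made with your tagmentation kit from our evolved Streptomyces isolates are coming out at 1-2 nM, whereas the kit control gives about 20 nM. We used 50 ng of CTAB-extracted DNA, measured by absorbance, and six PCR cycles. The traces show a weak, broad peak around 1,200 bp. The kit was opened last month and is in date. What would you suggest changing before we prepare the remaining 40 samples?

Clean up the DNA and requantify it by fluorescence first. Large fragments with low yield, alongside a good control, most likely mean that carryover of CTAB, polysaccharide or EDTA is inhibiting tagmentation.

1. Repurify with a genomic DNA column or 1x SPRI beads and two 80% ethanol washes, eluting in 10 mM Tris, pH 8, without EDTA. Aim for an A260/230 near 2.0.
2. Measure the 50 ng with Qubit or PicoGreen. Residual RNA can inflate absorbance severalfold, although low input alone usually gives shorter fragments or simply less library.
3. If size improves but yield stays low, suspect poor amplification at roughly 72% GC. Try 3% DMSO and two extra cycles, keeping the initial gap-filling step if your protocol has one.

Before committing all 40, run two isolates with and without cleanup, plus control DNA alone and spiked with a little original extract. A poor spiked control confirms inhibition. Look for a peak near the control's and at least 4 nM, then add the PCR changes only if needed.

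If cleanup doesn't help, re-extract from young mycelium using lysozyme, RNase A and a column kit. Should that also fail, send us the traces and lot number, and consider shearing followed by ligation. Extra cycles alone won't shorten the fragments and will increase GC bias.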